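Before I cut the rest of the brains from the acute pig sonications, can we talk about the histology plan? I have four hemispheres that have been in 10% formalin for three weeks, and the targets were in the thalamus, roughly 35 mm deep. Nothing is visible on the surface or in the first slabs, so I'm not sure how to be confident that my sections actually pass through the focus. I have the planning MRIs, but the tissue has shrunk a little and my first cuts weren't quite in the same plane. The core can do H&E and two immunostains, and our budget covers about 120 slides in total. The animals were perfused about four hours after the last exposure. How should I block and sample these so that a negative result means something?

I'd sample a generous block systematically. Before cutting further, MRI the fixed tissue if possible and register it to the plans. Otherwise, match slab photographs to resliced MRIs using the commissures and ventricles, scaling for shrinkage.

Block the target with 5 mm margins, ink for orientation, and section across the beam. Allow 24 slides per hemisphere: 16 H&E levels about 1 mm apart, plus four per immunostain. That leaves 24 for controls and follow-up. Save the intervening ribbons.

At four hours, I'd choose APP for axonal injury and fibrinogen for leakage, since gliosis takes longer. Move the tissue to PBS now and pilot antigen retrieval on one block.

Include unsonicated thalamus and injured positive controls, and score blind. A negative then argues against acute lesions larger than your spacing, but cannot exclude delayed injury.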